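A stem cell that loses one doubling a day falls to an eighth of its expected share in three days. That is how pooled screens lose their best differentiation genes: the cells respond promptly, then grow poorly and are outnumbered before harvest.

Or take two T cell receptors, one much more sensitive. At four hours, an activation marker tells them apart. Overnight, the marker nears its ceiling and the weaker catches up. In both cases, later events rewrite the early result.

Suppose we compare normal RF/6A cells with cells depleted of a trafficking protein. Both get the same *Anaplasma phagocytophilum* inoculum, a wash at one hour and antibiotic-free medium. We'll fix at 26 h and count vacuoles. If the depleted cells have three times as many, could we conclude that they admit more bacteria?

Again, one endpoint stands in for an early event, with time for losses between. Vacuoles are our vanishing responders. In normal RF/6A cells, they start releasing progeny at about 18 h, so primary ones are lost, secondary ones appear, and counts end up about fourfold low. If depletion merely delayed release, we could mistake retention for greater entry.

Unlike the screen, this assay lets us stop the loss. Give both cultures 105 µM chloramphenicol at 16 h and leave it until fixation at 24–26 h. Confirm that vacuoles remain full in both. A difference due to delayed release should disappear, while a difference in establishing infection should remain.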